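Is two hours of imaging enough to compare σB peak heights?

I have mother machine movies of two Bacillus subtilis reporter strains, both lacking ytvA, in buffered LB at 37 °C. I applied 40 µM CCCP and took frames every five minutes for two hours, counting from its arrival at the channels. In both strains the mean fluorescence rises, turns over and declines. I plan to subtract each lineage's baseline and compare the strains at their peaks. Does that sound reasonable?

Yes, go ahead. A recording this short would be a problem with mycophenolic acid, which at 60 µg/ml needs about 190 minutes to reach half of a sustained response and must be scored hours later. You used CCCP, which acts directly on ATP production and typically gives a transient signal that is half-maximal in about 20 minutes. Your movies already contain the rise and the fall. Locate each strain's peak on its mean trace, take the baseline-subtracted lineage values there, and compare across independent runs. You do not need longer movies.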